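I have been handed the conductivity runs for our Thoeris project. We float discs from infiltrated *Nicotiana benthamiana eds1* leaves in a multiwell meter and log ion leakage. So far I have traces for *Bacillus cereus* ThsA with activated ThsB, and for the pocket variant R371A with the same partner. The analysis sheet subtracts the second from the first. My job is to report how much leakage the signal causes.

A quick subtraction could say that the signal does almost nothing, even if it works perfectly. The sheet assumes that R371A rests at basal activity. But the SLOG domain probably doubles as a brake, and this variant can kill leaves unaided. I might be subtracting one dying tissue from another.

What I need most are traces for R371A alone and wild type alone, with a blot showing comparable protein. I will run empty vector, N112A and active SARM1 alongside, logging from day three and inspecting leaves on days five to six. Flat traces could hide partial depletion, so I will also take discs for NAD+ at about 40 hours.

If R371A lowers NAD+ more than unstimulated wild type, I will label it autoactive and check that adding N112A removes the effect. That will not tell me whether a brake has failed or a leaf metabolite now activates it.

Either way, the trace to subtract is wild type with catalytically dead ThsB, using a dose at which active ThsB alone neither depletes nor kills.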